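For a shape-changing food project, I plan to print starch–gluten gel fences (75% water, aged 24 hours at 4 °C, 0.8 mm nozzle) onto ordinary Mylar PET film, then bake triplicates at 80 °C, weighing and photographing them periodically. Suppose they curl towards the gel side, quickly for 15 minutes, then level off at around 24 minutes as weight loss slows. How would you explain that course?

I'd start from the usual bilayer explanation, which comes from bonded strips that change length by different amounts. It needs one layer that shrinks and can carry stress, another that keeps its length but can bend, and a bond between them. A gel containing 75% water will shrink considerably as it dries, and its starch and gluten network can carry tension, so the first condition is met.

Could the PET be moving by itself? At 80 °C it is near its glass transition, which matters greatly for shrink film. Ordinary Mylar, however, is semicrystalline and heat-set, takes up little water, and should change length by only a fraction of a percent at this temperature. The gel's unrestrained shrinkage would be roughly tens of percent, so the film's own movement is an unlikely driver. A thin film also heats quickly, which fits poorly with curling that follows weight loss for 24 minutes.

I also wonder about adhesion, since smooth PET offers less grip than a porous backing such as paper. But if the fences slid or peeled substantially, the film would stay flat or spring back. Sustained curling towards the gel tells me the bond is holding well enough.

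I would explain the course as drying shrinkage against a backing that doesn't shrink. During the first 15 minutes or so, water leaves the narrow, wet fences readily, and their contraction pulls the film into a curve with the gel on the inside. As water becomes scarce, it diffuses out more slowly and the matrix stiffens, so little further shrinkage occurs. By about 24 minutes, the nearly constant pull of the dried gel is balanced by the film's elastic resistance, which is why the curl levels off as weight loss slows.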